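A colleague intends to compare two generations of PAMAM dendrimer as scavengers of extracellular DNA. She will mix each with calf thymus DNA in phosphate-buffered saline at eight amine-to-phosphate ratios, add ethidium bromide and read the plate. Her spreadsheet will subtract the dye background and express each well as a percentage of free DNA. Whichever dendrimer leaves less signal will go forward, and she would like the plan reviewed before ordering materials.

A quick ranking could mistake a dimmer dye background for better DNA capture. Copolymers of PEG-grafted poly(N-isopropylacrylamide) and short polylysine can lower ethidium fluorescence by about a quarter without any DNA. The effect isn't established for dendrimers in saline, but if it occurs in her mixtures, the spreadsheet will subtract too much and conceal accessible DNA. I recommend these steps.

1. Prepare dye alone, free DNA with dye, and each dendrimer with dye at all eight concentrations without DNA. Read them on the same plate as the complexes, keeping buffer, volume and dye concentration constant. This is the most important addition.

2. Subtract dye alone from each DNA-free dendrimer reading to find the shift.

3. Compare that shift with both the net free-DNA signal and the residual she plans to report. A shift that looks small beside free DNA can still rival the plateau that decides her ranking.

4. Where it is appreciable against either, calculate 100 × (complex − blank with the same dendrimer concentration)/(free DNA − dye alone). This costs material, and it has yet to be shown to be more accurate. If only unbound dendrimer affects the dye, it would make DNA look too accessible at low ratios.

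5. Inspect the plateau. Values well below zero mean that the blank removes too much, while values at or above zero do not certify it.

6. Run the same ratios on an agarose gel, because no DNA-free well can separate dye exclusion from quenching of intercalated dye. Freely migrating DNA should disappear roughly where fluorescence falls. That would support binding, though it would not vouch for the subtraction.

She should order enough dendrimer for the extra wells. If the shifts prove negligible in both comparisons, her spreadsheet can stand. Otherwise she should rank the dendrimers using concentration-matched blanks.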